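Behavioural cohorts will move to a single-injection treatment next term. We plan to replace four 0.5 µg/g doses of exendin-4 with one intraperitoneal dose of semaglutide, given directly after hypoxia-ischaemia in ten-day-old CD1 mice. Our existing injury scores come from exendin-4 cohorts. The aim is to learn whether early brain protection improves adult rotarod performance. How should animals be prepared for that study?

1. Inject 0.25 µg/g semaglutide once. Carrying over 0.5 µg/g leaves injury scores unimproved, defeating the study's purpose.

2. Give 2 mg/g oral glucose alongside it. Semaglutide causes prompt, prolonged hypoglycaemia, which this pairing prevents while protecting comparably to exendin-4.

3. Measure blood glucose after 30 minutes, 2 hours and 24 hours to guide further supplements.

4. Give injured controls vehicle plus glucose, so that only the drug differs.

5. Log deaths by group, since only survivors reach the rotarod, and rear both groups for testing.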